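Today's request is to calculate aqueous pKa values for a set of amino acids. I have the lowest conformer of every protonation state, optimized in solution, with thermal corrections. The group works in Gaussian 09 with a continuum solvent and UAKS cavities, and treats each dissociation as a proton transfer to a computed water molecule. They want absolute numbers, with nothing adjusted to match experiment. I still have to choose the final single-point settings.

Ordinarily I would pick IEF-PCM, but here it can overshoot by about two pKa units, and no fit will absorb that. Electron density spills beyond the cavity, and its treatment matters. I will use D-PCM with escaped-charge compensation for everything, including water and hydronium: `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That should trim typical errors by half a unit to one unit. Without ICOMP=4 the gain vanishes, and a larger basis usually hurts. The evidence is narrow, so I will check known amino acids first.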